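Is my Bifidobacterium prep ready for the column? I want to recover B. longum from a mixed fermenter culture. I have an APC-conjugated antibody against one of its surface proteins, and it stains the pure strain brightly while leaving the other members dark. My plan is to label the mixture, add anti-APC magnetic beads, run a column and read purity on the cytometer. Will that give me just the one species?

Best answer: Your eluate will consist of every particle carrying enough beads, and a particle can be several cells stuck together. An unlabelled bacterium attached to B. longum is captured with it, and the cytometer scores the pair as one positive event. Rinsing the column leaves such pairs intact.

These attachments appear to involve surface proteins, so add a short digestion once the beads have bound. Wash in separation buffer at 13,000 × g for 5 minutes and remove all the supernatant, since serum inhibits trypsin. Resuspend in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. Then load the column, wash three times and elute off the magnet.

Fluorescence and magnetic capture can survive this, but the evidence is narrow and your antigen may be more fragile. Split a labelled sample and digest only half. Non-fluorescent events in the eluate should fall while target recovery holds, and if recovery suffers, digest for less time. Plate and sequence both eluates to catch what the cytometer misses.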